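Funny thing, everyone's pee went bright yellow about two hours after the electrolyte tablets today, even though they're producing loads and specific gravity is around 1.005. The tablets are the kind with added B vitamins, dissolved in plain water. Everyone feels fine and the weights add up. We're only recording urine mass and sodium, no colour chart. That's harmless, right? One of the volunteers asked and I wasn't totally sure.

Yes, it's harmless. That's riboflavin (vitamin B2), which is intensely yellow. The body takes what it needs and the kidneys clear the excess, so the colour typically appears within a couple of hours and shows even in very dilute urine. A specific gravity of 1.005 with plenty of output just means they're passing spare water.

You can tell your volunteer, "It's the vitamin B2 in the tablet passing through. It doesn't mean you're dehydrated, and it should fade within about a day of your last one."

It won't affect urine mass or sodium measured by electrode or flame photometry, and the amount is far too small to matter for specific gravity, so carry on as planned. It's worth adding a line to the volunteer briefing so nobody is surprised or drinks extra because of the colour. If you ever run these tablets against a blinded placebo, use a vitamin-free version, as the yellow would give the game away.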